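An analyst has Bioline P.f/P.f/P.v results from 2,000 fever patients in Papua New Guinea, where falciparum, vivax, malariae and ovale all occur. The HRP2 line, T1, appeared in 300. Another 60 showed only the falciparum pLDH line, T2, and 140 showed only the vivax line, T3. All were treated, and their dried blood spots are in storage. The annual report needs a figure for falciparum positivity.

A band forms when antibodies capture antigen, whichever species made it. Falciparum ordinarily supplies HRP2, so only a fraction d of its F detectable infections shows T2 alone. Malariae and ovale supply no HRP2, yet their pLDH can bind at T2. Write their detectable counts as M and O, and their chances of showing T2 alone as a and b.

Ignoring mixed infections, the expected T2-only count is dF + aM + bO, of which the falciparum fraction is dF / (dF + aM + bO). Working values are a = 0.86 and b = 0.8.

The register supplies only the sum, 60. That could represent 60 falciparum infections, or about 70 malariae infections and no falciparum at all. Adding the two "falciparum" categories therefore assumes something the cassette cannot establish.

It follows that the 60 must be coded as malaria of unresolved species. Overall positivity is 500/2,000, or 25%. Report falciparum as 15%, noting that including the unresolved results would give 18%.

Laboratories disagree about this cross-reaction, and it may be rarer at low densities. Type the spots by four-species PCR to resolve the cases and check a and b locally.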